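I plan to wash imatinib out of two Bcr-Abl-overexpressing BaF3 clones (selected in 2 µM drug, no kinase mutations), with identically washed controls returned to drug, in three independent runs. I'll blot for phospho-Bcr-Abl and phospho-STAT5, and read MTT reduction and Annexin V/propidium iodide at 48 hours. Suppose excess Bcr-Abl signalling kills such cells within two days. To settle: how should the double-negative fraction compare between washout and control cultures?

The double-negative fraction represents cells with intact membranes and no exposed phosphatidylserine. Both arms undergo the same washes, so handling damage should largely cancel. The controls experience a brief burst of signalling before drug is restored, but minutes of exposure are unlikely to rival two days. Residual imatinib in the washout arm should also be minor, since several washes dilute a reversible inhibitor far below 2 µM, and a rise in phospho-Bcr-Abl and phospho-STAT5 would confirm release.

One error that does not cancel is the loss of dead cells. Dying washout cells may swell or fragment and fall outside a scatter gate drawn on healthy controls, enriching the recorded events for survivors. Erasing the difference would require nearly all the corpses to disappear, which is unlikely within 48 hours in a suspension culture collected whole. A broad gate will limit the underestimate.

The route of death could also differ from classical apoptosis, but this would only change which stained quadrant fills. Apoptotic cells bind Annexin V and necrotic cells admit propidium iodide, so both leave the double-negative population.

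The double-negative fraction should therefore be clearly lower after washout than in the controls returned to imatinib, in both clones. Controls should remain mostly double-negative, at roughly 85–95% if healthy, while the size of the fall depends on how far killing has progressed. MTT reduction should fall as well, although not necessarily in proportion, because it also reflects proliferation and metabolism per cell.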